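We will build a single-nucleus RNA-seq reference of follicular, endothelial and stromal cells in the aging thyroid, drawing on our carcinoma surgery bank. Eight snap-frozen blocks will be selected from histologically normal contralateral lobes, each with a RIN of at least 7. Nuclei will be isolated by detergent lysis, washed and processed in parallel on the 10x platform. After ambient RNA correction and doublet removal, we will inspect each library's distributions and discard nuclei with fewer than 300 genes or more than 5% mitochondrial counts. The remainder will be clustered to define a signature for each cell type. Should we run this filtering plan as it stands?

A filter harms a reference when it selectively removes a real cell population. The obvious candidate in aging thyroid is the oncocytic follicular cell, which is packed with mitochondria. In whole-cell sequencing, a 5% cutoff could discard such cells for their normal biology. These libraries, however, come from detergent-isolated, washed nuclei. Mitochondrial transcripts lie outside the nucleus, so their share mainly measures residual cytoplasm and ambient material. Clean nuclei should generally fall well below 5%, even when they come from cells rich in mitochondria.

The gene threshold could in principle penalize endothelial and stromal nuclei, which may yield less RNA than follicular nuclei. A floor of 300 genes is nevertheless permissive for these types in snap-frozen tissue with a RIN of at least 7. The planned inspection of each library should reveal a shallow or poorly stripped preparation in which either threshold cuts into the main population.

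Abundant thyroglobulin RNA could contaminate the other signatures, and follicular nuclei could form doublets with their neighbors. Washing, ambient correction and doublet removal already address both problems. The surgical source raises the possibility of occult tumor, but histologically normal contralateral tissue makes a substantial contribution unlikely, and it gives no reason to change these thresholds.

The filters are therefore very likely to retain representative follicular, endothelial and stromal nuclei, and the plan should go ahead as written.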